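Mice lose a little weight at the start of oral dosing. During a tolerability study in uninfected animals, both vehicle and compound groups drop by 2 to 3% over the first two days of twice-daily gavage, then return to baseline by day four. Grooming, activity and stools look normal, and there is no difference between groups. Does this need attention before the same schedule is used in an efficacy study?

No, you can keep the schedule. A 2 to 3% dip that is the same with vehicle and resolves by day four is a normal response to handling and gavage. For the efficacy study, a few routine habits are enough:

- Gavage the controls on the same schedule, and weigh everyone at the same time each day.
- If weight is a main readout, you can accustom the mice to handling or vehicle gavage for three or four days beforehand, so the dip doesn't overlap with early disease.
- Take baseline weights just before infection, and keep your usual humane endpoints.

I'd only revisit the schedule if uninfected mice lost more than about 5%, failed to recover or did worse on compound than on vehicle.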